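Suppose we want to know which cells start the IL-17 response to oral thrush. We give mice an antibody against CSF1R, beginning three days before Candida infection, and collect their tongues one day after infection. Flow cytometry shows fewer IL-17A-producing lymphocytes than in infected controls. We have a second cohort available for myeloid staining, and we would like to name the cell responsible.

The usual reasoning says that this antibody clears macrophages, so macrophages must drive the response. That premise comes from other organs. In the acutely infected tongue, four days of blockade largely removes Langerin⁺ dendritic cells, while Langerin⁻ macrophage-like cells stay near control numbers.

So find out what disappeared. Digest with trypsin as well as collagenase IV and DNase I, because you need the cells inside the epithelium. Split live CD45⁺CD11c⁺MHCII⁺ cells by Langerin and CD11b, and distinguish incoming monocytes with Ly6C and CCR2. Then compare bead-based counts with those of infected, isotype-treated mice.

Could you just count CD64⁺ cells as macrophages? That would reinforce your mistake. Tongue Langerin⁺ cells are CD64-high, although they express the dendritic cell factor Zbtb46.

These cells supply IL-1β, IL-6 and IL-23, so their loss is your leading explanation, though blockade might also change how the survivors behave. The evidence for this pattern is thin, and partial macrophage loss remains possible. Check resident depletion directly in uninfected mice with and without antibody.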